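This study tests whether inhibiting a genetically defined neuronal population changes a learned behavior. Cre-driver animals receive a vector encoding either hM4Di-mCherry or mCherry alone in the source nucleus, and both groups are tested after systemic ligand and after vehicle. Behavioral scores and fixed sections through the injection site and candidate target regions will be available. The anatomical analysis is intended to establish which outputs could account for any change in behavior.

Projection range will be determined from the mCherry-only animals. Fusion staining will be reported as receptor location, because an axon with undetectable receptor can still lose output when its cell body is inhibited. Antibody amplification does not guarantee that such axons will appear.

We will first verify that the groups are comparable in serotype, promoter, titer, volume, coordinates and expression time, and that they have similar labeled cell populations, including any spread into adjacent nuclei. Matched target sections will then be stained together and imaged with identical settings.

Any region reached by the unfused reporter will be classed as potentially affected, however faint its fusion signal. This classification will not be taken as proof of inhibition. Preferential targeting will be claimed only if both maps favor the same region. We will apply no numerical correction, since evidence for the discrepancy is qualitative and each construct needs its own check. If the groups are not comparable, projection range will be reported as unresolved.

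Attributing behavior to one projection population will require retesting with retrogradely restricted expression, with collaterals acknowledged as exposed. A region will be called spared only after transmitter release is measured there with and without ligand.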